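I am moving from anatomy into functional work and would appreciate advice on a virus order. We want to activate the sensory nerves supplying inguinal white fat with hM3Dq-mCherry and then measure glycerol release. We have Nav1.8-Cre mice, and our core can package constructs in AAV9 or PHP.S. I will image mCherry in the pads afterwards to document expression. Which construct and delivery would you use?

Most people would pick a Cre-dependent hSyn1 construct to keep the receptor out of adipocytes. However, with systemic AAV9, that promoter can miss the depot's CGRP and tyrosine hydroxylase (TH) axons, despite widespread synapsin in its nerves. Staining for the reporter does not restore the missing label. Unchanged glycerol could then simply mean that your target neurons never made the receptor.

Order Cre-dependent hM3Dq-mCherry under EF1α instead. This promoter works in both fibre classes with less non-neuronal expression than CAG, and Cre will supply the selectivity. Package it in PHP.S and inject about 3e11 vector genomes into the depot to limit spread. Plan for partial coverage, conservatively around a third of the targeted axonal area.

The promoter evidence is qualitative and other groups' experiences vary, so validate your construct before measuring metabolism. After four weeks, stain pilot pads for mCherry, CGRP and TH, and score coverage of each class. Remember that some sensory fibres express TH. Include Cre-negative mice, and inspect their adipocytes for leaky expression.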